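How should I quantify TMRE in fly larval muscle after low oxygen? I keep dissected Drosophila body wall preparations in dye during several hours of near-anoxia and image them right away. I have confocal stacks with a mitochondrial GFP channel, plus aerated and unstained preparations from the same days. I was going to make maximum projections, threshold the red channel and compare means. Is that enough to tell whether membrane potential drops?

Open the raw slices first and look for small bright dots within the mitochondria. In worm muscle, including wild type, severe hypoxia generates mitochondrial protein aggregates that stain with TMRE. That evidence comes from worms, so don't assume flies do the same. If yours do, though, projecting and thresholding would keep the dots and throw away dim, depolarized mitochondria, which could erase the very drop you are looking for.

If you see dots, measure around them and count them on their own. If you don't, skip the spot handling below.

Start with stacks that are unsaturated and sharp enough to distinguish a dot from the mitochondrion around it. Subtract a fixed background value taken from your unstained preparations, and read intensities from individual focused planes. Build a generous mask from GFP so that mitochondria with little TMRE stay in.

Next, have someone mark dots in a few images without knowing the treatment. Tune a detector's size, roundness and local contrast limits to those marks, and run it unchanged on everything. Grow the detections by roughly one resolution width to catch their blur, then subtract them from the GFP mask. This removal is what protects your comparison.

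For each larva, take the median of what is left and divide it by that day's aerated control value. Alongside that ratio, give dots per field and the share of the mask you removed. Your projections are fine for the counting.

Finally, test the correction, because the size of the error is not established. Overlays from aerated tissue should lose very little area. See how the group difference moves with exclusion on and off, and with stricter or looser detection. Small polarized fragments can look like aggregates, so compare against a tagged aggregating mitochondrial protein if you can. Add FCCP to make sure the retained fluorescence collapses, and note whether the dots persist, since their dependence on potential is unknown.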